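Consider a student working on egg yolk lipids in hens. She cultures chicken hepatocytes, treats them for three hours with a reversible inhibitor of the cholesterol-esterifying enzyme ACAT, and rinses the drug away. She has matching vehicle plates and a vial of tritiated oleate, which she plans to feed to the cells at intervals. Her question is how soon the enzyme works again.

Her plan would exaggerate recovery. Cholesterol gathers around blocked ACAT within minutes, so rinsing unleashes esterification that can exceed vehicle. She needs to give every sample equal substrate. At each interval, she should lyse cells in 2.5% CHAPS with 1 M KCl, mix 10 µL into 100 µL of phosphatidylcholine–taurocholate micelles containing excess cholesterol (1.8 mM), and add labeled oleoyl-CoA for ten minutes at 37°C. She then compares ester per milligram of protein with time-matched vehicle. Inhibition can survive this detergent and dilution, and unrinsed, treated plates will show whether hers does.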